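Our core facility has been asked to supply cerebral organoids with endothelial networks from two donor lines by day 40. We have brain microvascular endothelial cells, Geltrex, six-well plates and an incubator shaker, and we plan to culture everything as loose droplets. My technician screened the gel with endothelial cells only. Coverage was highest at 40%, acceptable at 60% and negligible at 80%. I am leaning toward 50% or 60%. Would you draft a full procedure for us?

I would build the procedure around 80% Geltrex. Your screen asks whether cells can connect within gel, but here the gel just holds them until they can colonize tissue. The droplet gradually disappears as the organoid swells, and the cells then form a surface network that grows inward. Negligible coverage in the screen is compatible with success on an organoid.

Meanwhile, every droplet has to endure collection and weeks of motion. Although 60% gives richer branching, it breaks easily, and 50% would be softer still.

1. On day 8, bring the endothelial cells to 10 million per mL in cold endothelial medium.
2. Working on ice, stir 5 µL into 20 µL of Geltrex for each organoid, giving 50,000 cells. Avoid doses of 500,000 or more, which pile up in layers.
3. Place each organoid in its mixture on dimpled Parafilm and let it solidify at 37°C for 30 minutes.
4. Gently flush the droplets into anti-adherence-treated six-well plates.
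5. Keep them still for three days in seven parts expansion medium to one part endothelial medium, with 50 ng/mL VEGF.
6. Substitute maturation medium for expansion medium and begin shaking at around 85 rpm, tuned to your shaker. Renew the mixture every three to four days through day 40.

The concentration guidance has little independent confirmation, so qualify your lot in both donors. Include a 70% group, using 17.5 µL of gel and 7.5 µL of suspension, and a 90% group, using 22.5 and 2.5 µL. Put 50,000 cells in every droplet and handle all groups alike.

Tally whole droplets and measure their area over time, expecting later delivery from denser gel. Quantify CD31-positive coverage, junction density and free ends, and verify penetration in sections. Stay at 80% unless its networks fall short and a weaker gel proves durable. Tell your users that this staining does not establish perfusion or a tight barrier.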